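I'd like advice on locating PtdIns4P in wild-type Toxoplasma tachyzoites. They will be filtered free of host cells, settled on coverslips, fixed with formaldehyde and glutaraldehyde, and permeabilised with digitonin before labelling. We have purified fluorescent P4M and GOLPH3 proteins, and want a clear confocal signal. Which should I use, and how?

Host lipid swamping the signal is the usual concern, but your filtration removes the host cells.

A subtler issue is that a binding reagent can reshape what it reveals, as when a calcium indicator makes the neurons it monitors more excitable. Expressed strongly in living tachyzoites, P4M produces a Golgi-like cluster of small vesicles containing dense granule cargo, probably by holding up their maturation. Live work therefore calls for weak or dim probes, with cargo compared against probe-free parasites.

Building that cluster requires ongoing membrane traffic, however, and your parasites will be dead and cross-linked before they meet the probe. So choose as you would for any stain. Start with P4M, whose tighter binding should better withstand washing. Block, titrate for good signal over background, wash and image, keeping your ordinary specificity control.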